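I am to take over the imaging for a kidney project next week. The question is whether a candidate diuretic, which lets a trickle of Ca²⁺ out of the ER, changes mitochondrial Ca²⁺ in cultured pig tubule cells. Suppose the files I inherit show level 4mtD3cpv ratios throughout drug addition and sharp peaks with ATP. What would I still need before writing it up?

Those peaks would only tell me that the probe sees big transients. In a cardiac line, 4mtD3cpv can pass that test yet stay flat during a slow leak that brightens mito-R-GECO1. My kidney cells might do likewise, so I need sister coverslips with that probe, each cell normalized to its baseline. Its advantage is probably sensitivity, but it also responds to pH and lacks ratiometric correction. That means a matrix pH control and a time-matched vehicle. I'll keep 4mtD3cpv for resting levels and large peaks, and hold the write-up until I have the red recordings.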